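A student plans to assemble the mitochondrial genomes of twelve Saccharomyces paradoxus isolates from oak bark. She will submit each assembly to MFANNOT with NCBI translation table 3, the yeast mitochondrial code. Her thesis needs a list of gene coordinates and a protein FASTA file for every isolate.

**1. What should she check before accepting the output?**

She should check the starts, since MFANNOT under table 3 can begin genes at AUA and misplace their 5′ ends. She should annotate her isolates and the curated S. cerevisiae reference under tables 3 and 4, then compare the unedited core gene starts with curated homologs. Any shift counts, upstream or downstream.

**2. If table 4 replaces AUA starts with the conserved AUG, what can her thesis claim?**

She can write that table 3 misplaced those starts, probably because it reads AUA as methionine. Writing that she has proved this cause, or shown that yeast mitochondria never initiate at AUA, would go too far.

**3. How should she then produce her files?**

Her first attempt should pair table 4 coordinates with a separate translation. The table 4 proteins would carry leucine for threonine at CUN and isoleucine for methionine at AUA. She should therefore keep that run's boundaries, repair leftover truncations or large extensions by hand, and translate the coding sequences with table 3.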